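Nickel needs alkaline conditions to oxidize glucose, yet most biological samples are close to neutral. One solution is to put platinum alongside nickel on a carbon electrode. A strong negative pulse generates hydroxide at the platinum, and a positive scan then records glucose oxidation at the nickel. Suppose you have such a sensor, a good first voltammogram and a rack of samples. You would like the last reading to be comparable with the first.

End each scan with about 60 seconds at −0.2 V versus Ag/AgCl, and only then change the solution and pulse again. Otherwise, later readings sag, plausibly because gluconate remains attached to oxidized nickel. A mildly negative potential is thought to free it. Going positive, as you would for poisoned platinum, targets the wrong metal, and even 0 to +0.2 V makes matters worse. The strong negative pulse is no replacement for this gentle step. Evidence for the exact setting is thin, so try nearby potentials and keep the one that gives the steadiest currents from your highest standard.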